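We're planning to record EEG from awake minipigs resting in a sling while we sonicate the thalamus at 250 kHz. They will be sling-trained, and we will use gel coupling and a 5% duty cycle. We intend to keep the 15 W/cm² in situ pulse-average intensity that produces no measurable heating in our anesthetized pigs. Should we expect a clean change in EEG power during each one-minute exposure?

I wouldn't count on it yet. Your exposure is crossing from unconscious to conscious subjects with only a thermal check behind it. Staying cool and staying undisturbed are separate requirements, and anesthesia conceals failures of the second.

In sheep, similar settings make most awake animals shake their heads or jerk, even after equipment training. If pigs do likewise, muscle activity and arousal will alter the EEG just when the beam is on, and you could credit that to the thalamus. Since the cause is unknown, I can only suspect that it carries over to another species and restraint.

Treat the anesthetized intensity as possibly too high, and check it in every pig. Film a sonication of about ten seconds, reduce the output if the animal responds, and retest until it rests quietly. Sheep often need about a third of the original intensity, near 5 W/cm², where motor suppression remains detectable. Your pigs may differ. Use each pig's own value both on and off target, and accept an EEG change only if it is specific to the target.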